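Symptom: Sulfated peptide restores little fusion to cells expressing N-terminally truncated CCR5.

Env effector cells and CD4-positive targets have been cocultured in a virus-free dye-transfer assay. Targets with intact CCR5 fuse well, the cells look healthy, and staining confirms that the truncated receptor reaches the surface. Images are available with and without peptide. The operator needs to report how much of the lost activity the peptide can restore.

Likely cause: The peptide binds quickly, but the next step, engagement of truncated CCR5, appears to take hours and to proceed only with peptide bound. At 37°C, Env probably inactivates first, so rescue can read severalfold low. A cool preincubation helps only if peptide is there throughout. Adding it near the end forfeits the gain.

Remedy:

1. Determine the warmest temperature that blocks fusion for each receptor, testing the truncated one with peptide. Expect about 27°C for truncated CCR5 and 18°C for intact CCR5. Do not use 18°C for both, since the truncated form engages poorly there.
2. Add peptide as you combine effectors and targets, starting at 200 μM. Prepare truncated-receptor wells without peptide too.
3. Hold for two hours, with each receptor at its own arrest temperature.
4. Just before warming, give control wells a saturating dose of gp41 fusion inhibitor. They should end with essentially no dye mixing. If dye has spread, lower the hold temperature.
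5. Move to 37°C for two hours, leaving the peptide in, and image.
6. Calculate F = fused cells / (fused cells + unfused targets touching an effector). Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).
7. Confirm the benefit against direct-coculture and late-peptide wells. Extend the hold until rescue levels off before calling it maximal.
8. Match or report coreceptor density, because even a twofold difference can strongly affect assembly.

Limits: The timing rests on one wild-type Env, without strict density matching to the intact reference. The preference for 27°C comes from a peptide-independent variant, and inactivation is inferred, so rely on your own controls. Gains will be smaller if your Env already uses peptide well or does not need it. Report the value as rescue capacity under favorable conditions, since it does not measure efficiency at body temperature.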